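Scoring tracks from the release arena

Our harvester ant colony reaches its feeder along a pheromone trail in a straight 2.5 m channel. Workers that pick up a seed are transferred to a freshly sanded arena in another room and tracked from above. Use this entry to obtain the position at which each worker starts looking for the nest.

Most people would take the first sharp turn, and here that is appropriate.

1. Confirm the route's shape. After a bent route, a displaced ant may turn early onto the next leg's bearing, so later headings would need testing. Our channel has only one leg, which removes that concern.
2. Find the first turn exceeding 60° that is held for at least 20 cm, because these thresholds exclude brief wobbles.
3. Record that position as search onset, measured from the release point so that workers can be compared.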